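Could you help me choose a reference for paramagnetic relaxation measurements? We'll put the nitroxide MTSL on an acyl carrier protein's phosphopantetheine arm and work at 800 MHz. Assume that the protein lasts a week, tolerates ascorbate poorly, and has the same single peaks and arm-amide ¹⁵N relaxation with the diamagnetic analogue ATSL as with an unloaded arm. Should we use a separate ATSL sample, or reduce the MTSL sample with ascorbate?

Whenever a control carries a different chemical group from the test sample, I ask whether that group makes contacts of its own. On a mobile arm, ATSL can do so, probably by settling on the protein surface. The arm then occupies two long-lived states and informative peaks double, even with one species by mass. Measuring one component makes distances too long, which is why reduced MTSL is normally my first choice.

For that error to arise, though, ATSL has to change the arm's behaviour. On your assumptions it doesn't: the matching single peaks exclude doubling, and the matching relaxation shows that the arm remains mobile. Ascorbate would only endanger your sample. Use ATSL, match the buffer and acquisition settings, and subtract its amide proton R₂ rates from those measured with MTSL.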